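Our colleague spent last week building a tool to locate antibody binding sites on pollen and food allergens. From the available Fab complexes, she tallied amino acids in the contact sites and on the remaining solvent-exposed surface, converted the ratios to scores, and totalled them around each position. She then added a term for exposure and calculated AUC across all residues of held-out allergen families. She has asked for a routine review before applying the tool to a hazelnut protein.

Most people would start with the same surface-against-surface comparison, since antibodies cannot reach the interior. For her chosen metric, however, it gives away useful information. An all-residue AUC rewards separating surface from core, and a table with buried residues in its background encodes the compositional difference between them. Summing that table across a neighbourhood yields a signal that her exposure term cannot be expected to replace completely.

Our main request is therefore a recount. Within each training fold, she should treat residues within 4 Å of the Fab as epitope and everything else in the allergen as background. After down-weighting related sequences and adding pseudocounts, she should take the log of epitope frequency over background frequency for each amino acid. She can then sum these values with weights of 1 − 0.8d/k, where d is Cα distance and k is a tuned cutoff, probably near 22 Å. Exposure should be refitted last.

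The size of the benefit for allergens is uncertain. She should compare both versions on the same folds, family by family, and keep her original only if it does better.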